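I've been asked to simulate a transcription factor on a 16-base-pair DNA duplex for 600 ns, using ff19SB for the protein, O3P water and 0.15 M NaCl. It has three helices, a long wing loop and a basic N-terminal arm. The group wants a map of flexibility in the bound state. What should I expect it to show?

The map will depend on lightly anchored segments sitting in a water model that isn't their force field's usual companion. If hydration is over-rewarded, such segments should let go first. My wing and arm could therefore look too mobile, and we might dismiss their grip on the DNA.

In RNA-protein complexes, O3P with ff19SB/OL3 can disorganize the protein within hundreds of nanoseconds, probably through that imbalance. With DNA it is only a suspicion, so I need controls before calling extra motion better sampling.

I'll base production on fixed-charge water, with four replicas each of ff19SB in OPC and ff14SB in SPC/E. OPC alone won't do, since it can disrupt a protein-RNA interface over microseconds. I'll log interface contacts throughout, separate protein from DNA RMSD, and view the wing directly. If it unravels only in O3P, I'll leave those runs out of the map.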